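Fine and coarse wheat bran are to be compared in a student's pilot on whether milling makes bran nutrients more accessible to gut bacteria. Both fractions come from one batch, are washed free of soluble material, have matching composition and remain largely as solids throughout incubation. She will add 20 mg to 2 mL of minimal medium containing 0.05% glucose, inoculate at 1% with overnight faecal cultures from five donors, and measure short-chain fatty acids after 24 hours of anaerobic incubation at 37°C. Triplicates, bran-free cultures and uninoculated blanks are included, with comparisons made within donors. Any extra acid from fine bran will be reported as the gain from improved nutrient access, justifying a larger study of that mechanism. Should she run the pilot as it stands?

Her comparison needs milling to affect acid production only by making bran nutrients easier to reach. Using one washed batch with matching composition deals with differences in starch or released sugars. The blanks cover acid coming from the bran itself, and comparing within donors handles differences between communities. Overnight culture will have altered those communities, but both fractions receive the same inoculum.

The fractions do differ in another way, though. Since both stay largely solid, fine bran provides more surface throughout the incubation. Attachment to enable digestion is reasonably part of nutrient access, but a surface can also shelter cells and bring cross-feeding partners together without supplying any food. That could change how much acid they make from the glucose and from material carried over in the inoculum. Bran-free cultures cannot reveal this, because they have no particles.

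Could that effect be too small to matter? Each tube has 1 mg of glucose, about 2.8 mM, which could yield roughly 4 to 8 mM of short-chain fatty acids. There is twenty times as much bran, but most remains solid. If, for illustration, 2 mg were fermented and milling increased that by a quarter, the gain would correspond to only half the glucose present. The glucose may well be exhausted in every tube by 24 hours, which would narrow the problem, but its carbon could still be divided differently among cells, lactate and the acids she measures. A very large gain would have to come from bran, whereas a gain of a millimolar or two would be ambiguous, and she intends to attribute any gain to access.

I would have her make one addition before running it. She should include non-fermentable particles in fine and coarse sizes, approximately matching the bran fractions in size and particle volume, in the same medium with each donor. She can then report support for improved nutrient access to the extent that the fine-minus-coarse difference with bran exceeds that with the inert particles.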